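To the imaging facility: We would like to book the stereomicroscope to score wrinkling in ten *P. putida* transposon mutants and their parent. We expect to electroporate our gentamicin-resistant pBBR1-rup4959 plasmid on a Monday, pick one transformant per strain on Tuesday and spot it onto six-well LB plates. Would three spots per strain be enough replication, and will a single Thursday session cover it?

Before you book, consider where your replication begins. All three spots would come from one DNA uptake event, so any defect acquired then would be repeated faithfully in each. A transformant that kept its resistance but lost cyclase function would give three matching smooth images, and the transposon would get the blame.

Constructs like yours reportedly rearrange after electroporation, though not after conjugation, and a rearrangement could disable the cyclase. Neither the cause nor the rate is known, so we can't calculate how many transformants would compensate.

Please deliver it by triparental mating with a pRK600 helper. Set up filters on Monday, including an empty-vector control, and plate on Tuesday on 100 µg/mL nitrofurantoin with 50 µg/mL gentamicin. If colonies are ready on Wednesday, streak at least 50 per strain and book Friday, after 48 hours at 30°C. That makes 550 streaks plus controls. Reserve a second session about two weeks later for the smooth strains. In between, check their plasmids by digestion or sequencing, cure them and mate the plasmid back in, so that you can bring 50 fresh exconjugants of each.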